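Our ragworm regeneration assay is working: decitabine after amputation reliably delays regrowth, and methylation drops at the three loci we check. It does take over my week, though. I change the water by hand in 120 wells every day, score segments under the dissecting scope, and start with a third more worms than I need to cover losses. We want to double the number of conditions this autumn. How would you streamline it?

I'd tackle the water changes first, keeping the dosing schedule that works.

1. Put worms in mesh-bottomed inserts and lift a whole plate's worth into a prefilled plate. Add decitabine just beforehand from single-use frozen aliquots, since it degrades in water.
2. Photograph worms and count segments later, blind, at the two or three days that best separate your existing groups.
3. Check when losses happen. If they're mostly right after amputation, cut spares but plate only healthy worms.
4. Use your existing variance to see whether fewer worms would do, and share controls within staggered batches, each containing every condition.

Before autumn, run one batch both ways to check that the inserts don't damage regenerates. Include an arm dosed for only the first three days: if the delay and methylation drop hold, you can skip later dosing.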